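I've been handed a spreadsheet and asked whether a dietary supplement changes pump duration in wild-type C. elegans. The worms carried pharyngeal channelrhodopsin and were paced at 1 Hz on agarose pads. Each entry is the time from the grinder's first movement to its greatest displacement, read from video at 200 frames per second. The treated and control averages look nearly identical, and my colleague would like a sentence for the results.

The grinder sits in the terminal bulb, so its movement follows the part of the pharynx that repolarizes after the corpus. That matters when I'm looking at an apparent lack of effect. Had these been electrical E-to-R intervals, they would have stopped at corpus repolarization, and I'd need the later r spike or a film before calling the pump unchanged. Nemadipine-A, an L-type antagonist, can stretch paced wild-type pumps in just that overlooked period. Not every lab finds the same thing, so with electrical data I'd check both endpoints myself.

These numbers, though, already run from grinder onset to maximal displacement, which corresponds to E-to-r. A longer bulb contraction would be in them. Frames are 5 ms apart, and the pacing is slow, so I see no reason to rescore anything.

I'll average within each worm, compare the groups with a two-sided test, and give the difference with its confidence interval. If that interval is narrow and includes zero, I'll write that the supplement produced no detectable change in pump duration at 1 Hz.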